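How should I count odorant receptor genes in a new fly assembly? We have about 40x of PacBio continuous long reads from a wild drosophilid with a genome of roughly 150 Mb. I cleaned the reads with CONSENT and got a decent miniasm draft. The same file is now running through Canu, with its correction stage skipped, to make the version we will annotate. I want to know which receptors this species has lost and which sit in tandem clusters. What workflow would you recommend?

A count from that Canu run could report assembly gaps as gene losses and split clusters across contigs. At this genome size, substituting CONSENT for Canu's own correction can reduce contiguity more than tenfold and drop about a third of the sequence, even when miniasm handles the same file well.

Restart Canu from the raw reads with correction enabled. Also run miniasm on the raw reads and polish the result, because correcting first can fragment miniasm assemblies too. Compare both with your existing draft on contiguity, misassemblies and base accuracy. Either assembler could win, and leftover indels can make intact receptors look like pseudogenes.

Before annotating, check total length and the summed length of contigs over 50 kb against 150 Mb. A large shortfall makes absences uninterpretable. Evidence for this failure on real reads is thin, so apply the same check to your current run if it finishes.

Then search the best assembly with receptor proteins from related flies and curate the gene models. Accept a deletion only where raw reads span the expected locus.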